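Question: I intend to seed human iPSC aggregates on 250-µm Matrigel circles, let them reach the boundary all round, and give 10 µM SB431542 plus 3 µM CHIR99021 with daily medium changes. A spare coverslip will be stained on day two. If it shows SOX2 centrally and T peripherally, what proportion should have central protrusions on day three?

Best answer: Most people would worry about doughnuts, but those belong to 500–700 µm islands, well above your size.

I would question forecasting a later event from an earlier signal. Whatever else the event requires goes untested, so the forecast runs high. Algae stored in darkness can keep a healthy-looking fluorescence ratio while carrying out no measurable photosynthetic electron transport.

Your coverslip could be just as flattering. Confinement usually sorts the fates even in crowded colonies, whereas protrusion appears to need suitable forces too. Because your islands will be full at induction, expect mostly domes and few protrusions, however handsome the staining.

Add the drugs sooner, when most circles are at least half occupied and bare Matrigel is still visible. Look on the afternoon after seeding, and reseed more lightly if you have missed that stage. Most colonies should then protrude, but get your actual proportion from confocal side views on day three.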